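**Scoring detachment in partly transfected spheroids**

When about half the cells in a carcinoma spheroid express a transfected adhesion kinase, the spheroid sheds single cells, and most are reporter-negative. Positive cells rarely leave, and mock-transfected spheroids do not shed. Using negative cells as an internal control therefore reverses the conclusion: the construct seems to prevent detachment, although transfection with it promotes detachment. Use separate control-transfected cultures as your baseline.

Negative cells also have weaker E-cadherin staining than control cultures, while positive cells mostly keep it inside nests and lose it at edges. Bulk measurements can hide this, since total E-cadherin rises slightly and area-based invasion rises by only about a fifth.

The likely reason is that expressing cells influence their neighbors, although negative cells could be responding to their own faint or earlier expression, or to overexpression stress. A separate baseline is needed whichever is right.

1. Grow separate reporter-only spheroids matched for size and transfection efficiency.
2. Classify every cell by reporter status and position: interior, edge or detached.
3. Calculate D, the number detached divided by the number counted, for all cells, positive cells and negative cells.
4. For each group, calculate D(test) − D(control) per independent transfection. Use differences because controls may have no detachment.
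5. Repeat these comparisons for junctional E-cadherin at matched positions, using identical imaging settings.
6. Score vimentin and N-cadherin, since cells in a partial mesenchymal transition can retain E-cadherin. Also measure spheroid circularity (4π × area/perimeter²), which falls as strands emerge.

If you intend to claim an effect on neighbors, mix dye-labeled, never-transfected cells with test or control transfectants. Make the claim only if the labeled cells change with test transfectants but not with control transfectants.

This pattern holds for transient GFP-FAK expression in the human squamous carcinoma lines SCC38 and SCC42B in vitro. Mesenchymal markers appear mainly in negative cells only in the first line, while in the second, vimentin rises regardless of reporter status. With other transgenes or cell types, do not assume that negative cells are unaffected. An internal control remains reasonable for a readout in which they match negative cells from a reporter-only culture.

By default, run a separate reporter-only culture with every transfection, and report the overall effect first, followed by which cells carry it.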